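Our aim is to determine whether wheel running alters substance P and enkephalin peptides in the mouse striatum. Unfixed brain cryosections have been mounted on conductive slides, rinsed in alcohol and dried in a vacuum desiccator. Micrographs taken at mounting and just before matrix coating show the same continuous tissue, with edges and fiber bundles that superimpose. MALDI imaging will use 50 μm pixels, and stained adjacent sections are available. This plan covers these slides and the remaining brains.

Keep the desiccator protocol for the remaining brains and analyze the images by anatomical region. Evaporating a rinse can fracture very delicate unfixed specimens, such as planarians, badly enough to disturb maps at this pixel size. Those specimens benefit from passing directly from isopropanol into critical point drying with CO₂. Here, the paired micrographs superimpose and the tissue remains continuous, so these sections tolerate ordinary drying and there is no damage for the extra step to prevent.

Coat and acquire the slides in randomized order, balancing running and sedentary mice within each batch. Align the ion images with the stained sections, and have someone unaware of the groups outline the dorsal and ventral striatum at matched levels. Assign peptides by accurate mass, confirming them by fragmentation where signal permits. As routine quality control, check for peptide signal outside the tissue.

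Normalize all spectra in the same way and calculate one mean per peptide, region and mouse. Estimate the effect of running with batch as a covariate, report confidence intervals, and adjust for multiple testing.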